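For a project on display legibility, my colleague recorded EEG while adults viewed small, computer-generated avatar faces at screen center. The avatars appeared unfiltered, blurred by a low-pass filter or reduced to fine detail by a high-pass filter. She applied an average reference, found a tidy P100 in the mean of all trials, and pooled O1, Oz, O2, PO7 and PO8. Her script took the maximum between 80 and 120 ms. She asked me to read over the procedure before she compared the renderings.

The peaks should be measured again at PO7 and PO8 for all renderings. Three of her five channels, O1, Oz and O2, can turn negative for small, central high-pass faces. Pooling would then make that rendering's response look artificially weak. Her tidy mean offers no reassurance, since the two other renderings could dominate it.

The effect is inconsistent across labs and uncertain for avatars. She should therefore view each rendering's waveforms at all five channels, with maps at around 100 ms, and keep sites only where every rendering has a positive peak.

Her window also risks missing that peak. Depending on the lab, high-pass P100s are earlier or later, and larger or smaller, than the rest. I recommend 60 to 140 ms for all renderings, stretched further if peaks crowd the end.

She should select each viewer's highest local maximum per rendering and electrode, make sure it comes ahead of the N170, and investigate absent peaks for reversal. She can then test rendering and hemisphere within participants.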